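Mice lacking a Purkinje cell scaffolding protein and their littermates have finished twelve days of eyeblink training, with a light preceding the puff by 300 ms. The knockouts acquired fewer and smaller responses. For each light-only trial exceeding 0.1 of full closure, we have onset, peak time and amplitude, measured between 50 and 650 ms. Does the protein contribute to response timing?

Suppose a mouse makes a learned blink with probability p, and a small random movement passes threshold on a fraction q of the remaining trials. The random share of detections is:

f = (1 − p)q / [p + (1 − p)q]

As p falls, f rises, even with identical fidgeting. Random latencies average roughly 350 ms in this window, so the measured mean moves by f × (350 − true mean). A direct comparison can therefore make knockout onsets and peaks look late and erratic.

Size helps distinguish these events. Using stable-baseline trials, plot amplitude against latency for each genotype and confirm that their amplitudes overlap. Then make this the main analysis for each timing measure:

`latency ~ genotype + amplitude + factor(day) + (1|mouse) + (1|mouse:day)`

Leave amplitude uncentered. Also show the fit without it, since adjustment can mask linked changes in size and timing. Finally, choose a threshold above the small scattered events, blind to genotype, and recheck both latency and each mouse's coefficient of variation. Differences remaining among large, size-matched blinks support a timing role.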